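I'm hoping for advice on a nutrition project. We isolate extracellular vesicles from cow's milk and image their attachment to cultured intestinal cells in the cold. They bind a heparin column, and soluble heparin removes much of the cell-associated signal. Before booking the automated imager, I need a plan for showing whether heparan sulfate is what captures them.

Plan for binding to move either way. Heparin interacts more broadly than heparan sulfate, so your results leave room for the native sugar to impede capture. Fibroblast vesicles can be heparin-sensitive and still bind about twice as well once either surface loses it. Evidence elsewhere is mixed, and milk vesicles need their own test.

1. Prepare cells with heparinase I at 1.2 milliunits/mL and heparinase III at 0.6 for one hour at 37°C. Add buffer-only and chondroitinase ABC comparisons, and stain to verify stripping.
2. Spend your first booking on a digested pilot. Lock an exposure that reads proportionally from one-tenth to fivefold control. This matters most, because exposure tuned to untreated wells can conceal a large gain.
3. Digest vesicles separately at half strength overnight at room temperature. Repurify them and their mocks, check heparan sulfate loss, and match counts.
4. Bind for an hour at 4°C, measure signal per nucleus, and take the geometric mean of treated/mock ratios from independent runs.

A reproducible drop supports capture, while a rise points to shielding.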